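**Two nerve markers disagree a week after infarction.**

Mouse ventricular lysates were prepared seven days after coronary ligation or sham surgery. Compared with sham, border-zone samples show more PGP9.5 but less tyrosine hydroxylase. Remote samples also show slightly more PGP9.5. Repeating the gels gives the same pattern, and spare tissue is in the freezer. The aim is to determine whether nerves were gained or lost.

**Likely cause:** Cardiomyocytes increase their own PGP9.5 (UCHL1) after infarction, most strongly at the border but also remotely. Even sham bands cannot measure innervation, because roughly three quarters of that signal comes from muscle. This fraction has limited support, so verify it in denervated or cell-specific knockout tissue before relying on its exact value.

**Remedy:** Measure fibers under the microscope.

1. Cryosection and post-fix a spare piece to confirm that fibers survived freezing.
2. Stain equivalent regions, depths and orientations for PGP9.5, tyrosine hydroxylase and cardiac troponin T.
3. Set cutoffs against each group's myocytes and accept only fiber-shaped objects outside them. Whole-field intensity would count the injured muscle again.
4. Average fiber area per myocardial area for each heart, then divide by the sham mean.
5. Verify that bright myocytes were excluded and both nerve stains agree. Report myocyte size to reveal dilution by hypertrophy.

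**If sectioning fails:** Present tyrosine hydroxylase over total protein as sympathetic marker abundance, and PGP9.5 as total myocardial UCHL1. Neither is a fiber count.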